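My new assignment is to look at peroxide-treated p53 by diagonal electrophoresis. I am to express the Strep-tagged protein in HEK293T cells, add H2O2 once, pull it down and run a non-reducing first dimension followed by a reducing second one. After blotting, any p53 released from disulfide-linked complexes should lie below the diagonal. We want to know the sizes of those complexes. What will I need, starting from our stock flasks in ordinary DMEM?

The second dimension can only release p53 from complexes that existed in the cells, so my first concern is the culture. Our ordinary DMEM has 4.5 g/L glucose. At that level, overexpressed p53 in HEK293T cells gives no clear complexes after a peroxide bolus, and I would be running laborious gels to look at a bare diagonal. A bigger dose, a longer treatment or a switch to PBS during exposure would not rescue it. After low-glucose culture, peroxide gives about as much complex as diamide does. So the most important item on my order is DMEM with 1 g/L glucose.

First, I will move the cells into that medium ahead of treatment. There is no established adaptation time, so my first run will have an overnight set and a set kept there for several days, with transfection timed so that both express p53 equally long.

Second, each set needs an untreated dish, an H2O2 dish and a diamide dish. The untreated one must also be in low glucose, so that I can tell what the peroxide itself adds.

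Third, I will stop at about 15 minutes. That is when my positive control peaks, and by an hour the diamide complexes would have largely resolved.

Fourth, I will block thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, lyse with 100 mM iodoacetamide and pull down p53, keeping reductant out of the buffers.

Fifth, I will run a little of each sample on an ordinary blot, with and without reductant, to choose the adaptation time that gives the clearer induction. The rest of that set goes onto diagonal gels, with reduction between the dimensions.

Finally, I will read the first-dimension sizes of the off-diagonal spots that are stronger with peroxide than without, and report them as complexes induced at 1 g/L glucose.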